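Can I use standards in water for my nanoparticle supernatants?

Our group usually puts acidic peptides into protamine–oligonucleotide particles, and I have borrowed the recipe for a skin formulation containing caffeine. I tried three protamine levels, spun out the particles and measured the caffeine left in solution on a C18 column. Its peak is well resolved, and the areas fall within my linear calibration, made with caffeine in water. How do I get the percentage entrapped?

Best answer: Yes, use the curve you have. Entrapment (%) is 100 × (1 − supernatant concentration / total applied concentration), after correcting for any dilution.

Your colleagues' acidic peptides can be partly held in a reversed-phase system and appear one run later, especially with little protamine around. They may therefore need the same protamine addition in all standards and supernatants. Your analyte is caffeine, a small, neutral molecule that elutes readily without protamine's help, so that addition would gain you nothing. Keep your routine blanks and report the result, even if entrapment is low.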